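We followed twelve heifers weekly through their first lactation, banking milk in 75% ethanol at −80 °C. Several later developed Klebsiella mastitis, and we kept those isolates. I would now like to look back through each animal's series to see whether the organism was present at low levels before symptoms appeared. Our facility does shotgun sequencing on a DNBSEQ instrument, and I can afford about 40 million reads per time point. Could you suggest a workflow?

Build the workflow around removing bovine DNA before you break open the bacteria. On any sequencer, a total milk extract will usually spend over 95% of its reads on the animal, so early time points could look falsely negative. Your ethanol storage is no reason to dismiss selective host lysis, which can still leave a Gram-negative organism detectable at tens of cells per mL.

1. Run a pilot on expendable milk, because ethanol tolerance is supported only for Brucella with HostZERO and some loss is possible. Include unspiked milk and milk spiked with Klebsiella before preservation. Prepare each sample with and without depletion.
2. Thaw, mix and withdraw 4 mL, which represents 1 mL of milk. Centrifuge at 16,000 × g, take off all the liquid and resuspend in 200 µL of PBS.
3. Carry out HostZERO host depletion. Only afterward, bead beat for 3 minutes at 50 Hz in a precooled mill and finish the extraction.
4. Warn the facility that yields will be low, and ask for a compatible low-input library preparation.
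5. Sequence blanks for each kit. Reagent DNA, including that of Pseudomonadaceae and Burkholderiaceae, could otherwise look like a change during lactation.
6. Assign reads with Kraken2 and check Klebsiella hits with BLAST. Move on to the series if depletion raises target reads per million well clear of background.
7. Multiply the pilot's reads per million by 40 to predict your target reads per time point.
8. Map those reads to candidate genomes, including your isolates, and take the one with the fewest SNPs per covered base. Subsample reads from a known isolate to learn how many a reliable Klebsiella match requires.

Save an undepleted portion from each week if you also want resistance genes, Staphylococcaceae, Moraxellaceae or rare families, as depletion can reduce them.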